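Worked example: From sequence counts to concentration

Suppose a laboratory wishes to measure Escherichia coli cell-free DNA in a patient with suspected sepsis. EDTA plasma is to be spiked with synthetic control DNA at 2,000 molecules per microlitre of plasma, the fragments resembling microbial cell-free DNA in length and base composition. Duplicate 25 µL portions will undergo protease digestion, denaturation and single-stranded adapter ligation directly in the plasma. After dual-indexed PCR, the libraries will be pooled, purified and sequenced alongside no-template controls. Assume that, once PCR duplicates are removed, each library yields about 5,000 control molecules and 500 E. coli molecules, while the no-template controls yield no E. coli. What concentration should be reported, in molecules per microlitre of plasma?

Let's start with what went into each tube. We have 25 µL of plasma at 2,000 control molecules per microlitre, which makes 50,000 controls. We counted 5,000, so our overall recovery is 10%.

Can we apply that recovery to the E. coli DNA? It would mislead us if the two kinds of fragment behaved differently, for example if native DNA stayed bound to protein or ligated less well. But the control goes into the plasma before processing and matches the target in length and composition. Protease digestion and denaturation then bring both to free single strands. Any inhibition of ligation by plasma, and any purification loss, should affect them about equally. A twofold error would need a twofold difference in recovery, and we have no reason to expect one.

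We should also ask about background, since enzymes made in E. coli can carry its DNA. To matter, that would have to contribute a sizeable share of our 500 molecules. The no-template controls use the same reagents and yield none, so this is unlikely.

We can therefore scale directly. At 10% recovery, 500 observed molecules represent 5,000 in the original 25 µL. Equivalently, we multiply 2,000 by 500/5,000. The duplicate libraries each estimate the same concentration, so we average them. We report about 200 E. coli cell-free DNA molecules per microlitre of plasma, meaning DNA fragments rather than whole genomes or viable cells.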